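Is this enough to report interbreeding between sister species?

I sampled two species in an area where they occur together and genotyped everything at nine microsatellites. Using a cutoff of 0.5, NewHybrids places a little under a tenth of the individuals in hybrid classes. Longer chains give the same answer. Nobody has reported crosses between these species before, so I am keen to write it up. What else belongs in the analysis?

You need evidence that those individuals are hybrids at all. A panel of that size can miscall about that share of pure individuals. The likely reason is that recurrent mutation gives both species alleles of the same length, and nine loci are too few to average out the coincidences. Longer chains simply fit the same coincidences more precisely.

Evidence on the error rate is sparse, and stricter cutoffs or diagnostic loci may lower it, so measure yours.

1. Assemble pure reference populations of each species, including some near the overlap and some distant.

2. Use them to simulate parentals, F1s, F2s and backcrosses, and run these with your present settings and cutoff. Let f be the proportion of parentals assigned to any hybrid class. Among N pure individuals you expect N × f false calls. For example, if f were 0.08 and N were 250, you would expect 20 without a single cross. Your claim depends above all on exceeding this expectation by more than its uncertainty.

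3. Run Structure with K = 2 and see whether it picks the same individuals. It misses some real hybrids, so treat those found only by NewHybrids as unsettled.

4. Reanalyze with references included, with them excluded, and on portions of the sample. Calls that come and go deserve little trust.

5. Get thousands of SNPs for the suspects and references. Look for mixed ancestry and an intermediate position on the principal component separating the species.

6. With those SNPs, calculate D = (ABBA − BABA)/(ABBA + BABA) for the order distant A, overlap A, overlap B, outgroup. ABBA counts sites where overlap A shares the derived allele with B, and BABA counts those where distant A does. Test it by block jackknife. Current local gene flow predicts a positive value, while equal sharing suggests older exchange or none. Mismatched mitochondria alone cannot show present interbreeding.

If you publish before confirmation, write "putative hybrids" and draw no conclusions about fertility or leaky barriers. Should the SNPs find no admixture despite shared habitat, you have support for strong isolation.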